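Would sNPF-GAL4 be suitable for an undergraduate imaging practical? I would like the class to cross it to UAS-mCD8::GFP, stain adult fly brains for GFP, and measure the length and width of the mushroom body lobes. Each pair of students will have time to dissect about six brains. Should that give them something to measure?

Yes, it should. This driver becomes a problem when people want the s-LNv or LNd clock neurons. At least one line marks those cells only rarely, although peptide maps include them, so such projects need cell counts first. Your class is measuring mushroom bodies, which the same line labels consistently. There is no need for a clock marker or extra dissections to make up for missing cells. Have the students fix the brains, stain for GFP and image through the full depth of the lobes, and keep to six brains per pair.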